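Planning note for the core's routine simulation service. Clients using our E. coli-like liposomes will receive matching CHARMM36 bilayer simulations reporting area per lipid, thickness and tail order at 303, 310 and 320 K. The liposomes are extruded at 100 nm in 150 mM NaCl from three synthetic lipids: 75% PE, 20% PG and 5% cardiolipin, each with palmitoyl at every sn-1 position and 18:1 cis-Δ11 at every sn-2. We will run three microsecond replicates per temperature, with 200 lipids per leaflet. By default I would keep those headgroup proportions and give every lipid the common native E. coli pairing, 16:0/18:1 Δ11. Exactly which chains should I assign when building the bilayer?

The simulations must match the liposomes, whose chains are fixed by synthesis. Living E. coli also contains palmitoleoyl and cyclopropane chains in proportions that vary with growth, but these vesicles contain neither, so adding them would worsen the match.

One possible difficulty is gel formation in a PE-rich bilayer at 303 K. The close analogue POPE melts near 298 K and POPG near 271 K. Moving the double bond by two carbons should shift these values only modestly, and 20% PG lowers the transition relative to pure PE. By that analogy, the mixture should be fluid at all three temperatures.

Curvature is another candidate. Each leaflet's surface lies about 2 nm from the midplane of a vesicle roughly 50 nm in radius. The resulting area difference is accommodated mostly by unequal lipid numbers, and the remaining packing changes largely cancel between leaflets, so a flat patch is suitable for average properties.

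Size and sampling also look sufficient. Each leaflet holds exactly 150 PE, 40 PG and 10 cardiolipins in a patch about 11 nm wide. With diffusion of order 5 nm² per microsecond, a lipid travels 4 to 5 nm per run and exchanges neighbors repeatedly, while area, thickness and tail order settle within tens to roughly a hundred nanoseconds. None of these effects gives a reason to depart from the default.

Assign palmitoyl (16:0) at sn-1 and cis-vaccenoyl (18:1 cis-Δ11) at sn-2 throughout. This gives PVPE, PVPG and a cardiolipin with that same pairing on both phosphatidyl halves, for two palmitoyl and two cis-vaccenoyl chains in total. The build can proceed as planned.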